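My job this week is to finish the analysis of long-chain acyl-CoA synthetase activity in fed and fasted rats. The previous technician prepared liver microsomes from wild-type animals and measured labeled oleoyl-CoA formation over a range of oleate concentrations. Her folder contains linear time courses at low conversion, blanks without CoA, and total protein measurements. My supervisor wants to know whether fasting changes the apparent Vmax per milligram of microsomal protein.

Can I take these rates at face value? Recombinant ACSL with a C-terminal tag can run roughly tenfold slower than an N-terminally tagged version, judging from ACSL6. Labs disagree on that, so with such a construct I would check against untagged enzyme. These microsomes contain the rats' own proteins, whose C-termini are native, so the issue does not arise. I will subtract the blanks, divide by microsomal protein, fit apparent Vmax and Km for each animal, and compare the groups, reporting the result as total microsomal oleate activation.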